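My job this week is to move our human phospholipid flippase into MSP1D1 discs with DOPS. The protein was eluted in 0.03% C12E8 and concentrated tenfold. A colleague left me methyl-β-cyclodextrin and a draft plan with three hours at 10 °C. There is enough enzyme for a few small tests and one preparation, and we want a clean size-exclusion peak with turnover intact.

Ten degrees sounds kind to the enzyme, and DOPS will certainly be fluid. That is not enough with cyclodextrin, though. It takes up detergent rapidly, apparently outrunning lipid exchange in the cold, so I should expect fewer good discs and a broader, earlier peak. I cannot count on three hours to repair that.

I will instead give each 100 µl test 5 minutes at 30 °C beforehand, mix in the cyclodextrin all at once, and allow 10 more minutes there. The millilitre preparation gets 15. Cooling comes afterwards, for the spin and column.

For the dose, I must remember that the concentrator retained micelles. My stock holds roughly 0.3% C12E8, and multiplying by 18.6 gives 5.6 mM. I will add the detergent arriving with the DOPS and match the total mole for mole.

Will warming hurt? I can resolubilise some discs with detergent and substrate, then compare turnover per enzyme with the starting stock. Assaying only intact discs would confuse heat damage with the effect of their lipids.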